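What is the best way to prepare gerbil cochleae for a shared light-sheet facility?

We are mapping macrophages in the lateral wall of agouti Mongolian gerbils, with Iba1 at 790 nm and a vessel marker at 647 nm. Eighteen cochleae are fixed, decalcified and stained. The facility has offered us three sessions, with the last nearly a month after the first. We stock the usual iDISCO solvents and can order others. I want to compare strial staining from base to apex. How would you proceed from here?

Best answer: Most people would clear all eighteen and leave them in dibenzyl ether (DBE), trusting the dyes to last. However, in mouse cochleae, more than one to two weeks in DBE produces nonspecific strial fluorescence at 647 nm and especially 790 nm. It can overwhelm real labelling, even as fading pigment makes the specimen look better. Subtracting neighbouring background fails because the glow is local.

For your bookings I would use ethyl cinnamate (ECi), in which signal and background hold steady for several weeks.

1. Try one cochlea first, because ECi leaves more pigment and could obscure your macrophages.
2. Keep every incubation off the rocker to protect the organ of Corti. Invert occasionally while dehydrating.
3. Trim spare bone and vessels. Embed in 1% low-melt agarose with the modiolus perpendicular to the optical path.
4. Give an hour each in 20, 40, 60, 80 and 100% ethanol, then leave overnight in fresh 100%.
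5. Transfer directly to ECi at least overnight, and store dark at room temperature.

If you need DBE, begin dehydrating only the upcoming session's cochleae, about three days beforehand. After step 4, use two parts dichloromethane to one part ethanol for three hours, two 15-minute changes of pure dichloromethane, and about a day in DBE. **Image within a week.** If the chamber holds ECi, equilibrate in it for at least an hour. Uncleared samples can wait dark at 4 °C in PBS with azide, although that hold is untested, as is long ECi storage after DBE.

The time limits rest on qualitative observations in one pigmented mouse strain, and larger gerbil cochleae may need longer incubations. Carry controls without primary antibody through your schedule, and plot intensity against storage time for each region and channel. Any climb in the stria marks your own limit.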